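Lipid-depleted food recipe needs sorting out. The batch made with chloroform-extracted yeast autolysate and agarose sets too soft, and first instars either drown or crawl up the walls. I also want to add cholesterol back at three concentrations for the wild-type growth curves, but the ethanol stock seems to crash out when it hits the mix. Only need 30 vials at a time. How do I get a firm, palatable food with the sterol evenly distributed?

Boil the agarose separately, and dry the cholesterol onto the autolysate so that ethanol never meets water. For 30 vials of 5 ml:

1. Spread the autolysate for each 50 ml batch with cholesterol in ethanol, mix and dry completely. Try final concentrations of 0.6, 2 and 6 µg/ml, using equal ethanol volumes, and add a solvent-only batch.
2. Boil standard agarose, not low-melting, in half the water, aiming for 1.5% final.
3. Mix the autolysate and sugar, typically 10% final each, into the remaining warm water. Combine at 60°C, add preservative and stir while dispensing.
4. Let the surface dry, then scratch it so that first instars can burrow.

If it stays soft, try 2% agarose. If larvae still flee firm food, suspect residual chloroform and air the autolysate longer.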